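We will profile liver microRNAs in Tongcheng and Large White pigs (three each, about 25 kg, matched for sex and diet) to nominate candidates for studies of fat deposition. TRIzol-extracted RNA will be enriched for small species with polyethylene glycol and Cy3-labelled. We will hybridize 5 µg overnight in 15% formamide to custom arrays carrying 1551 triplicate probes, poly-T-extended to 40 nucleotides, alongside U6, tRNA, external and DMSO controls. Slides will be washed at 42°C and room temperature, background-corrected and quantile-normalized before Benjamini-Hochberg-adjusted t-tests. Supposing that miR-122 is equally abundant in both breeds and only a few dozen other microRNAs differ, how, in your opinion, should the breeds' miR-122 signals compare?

The comparison involves the same mature sequence binding the same probe in both breeds. Sequence-dependent labelling and hybridization efficiencies should therefore cancel. Cross-hybridization is possible under these fairly mild conditions, but miR-122 is the dominant liver microRNA. To shift its signal appreciably, another RNA would have to bind its probe well, approach its abundance and differ between breeds. That combination is unlikely, although cross-hybridization matters more for scarce members of closely related families.

Quantile normalization could create a difference if the breeds had very different overall intensity distributions. A few dozen changes among 1551 probes should disturb those distributions little. Moreover, miR-122 should rank at or near the top on every array, so it will receive nearly the same normalized value each time.

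Its abundance also makes saturation of the spots or scanner plausible with 5 µg of input. Saturation, like normalization at the highest ranks, could conceal a real difference. Under the stated assumption, however, there is no difference to conceal, and both effects favour equal readings.

The miR-122 signals should thus be very strong and approximately equal in Tongcheng and Large White pigs, with a ratio near one, a log fold change near zero and no significant adjusted test. That would be the correct result here. If equality ever needed to be demonstrated independently, it would call for an unsaturated measurement such as RT-qPCR.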